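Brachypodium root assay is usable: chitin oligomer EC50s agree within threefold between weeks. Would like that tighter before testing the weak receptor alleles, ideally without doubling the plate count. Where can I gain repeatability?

I'd start with the elicitor dilutions and a wild-type reference on every plate. Threefold between weeks is fairly normal, and much of that shift should cancel if you report each allele's EC50 relative to its own plate's wild type.

1. Make one large stock from one lot, check that it's fully dissolved, and freeze single-use aliquots in low-binding tubes. Prepare one fresh dilution series for all genotypes each day.
2. Standardise the roots by seed batch, age, segment position and length. Keep the recovery time after cutting and the assay hour constant.
3. Reallocate wells to about eight doses, mostly in half-log steps around the EC50, keeping a mock and a saturating dose. Extend the top end for weak alleles.
4. Distribute each seedling batch across doses, vary plate positions, and hold temperature, detection reagent lots and the delay before reading constant.
5. Use one fixed integration window and fit log EC50s with a shared slope if the data allow. Leave the maxima free, since weak alleles may lower those instead.

To see where effort will pay, compare replicate curves in your existing data. If same-day curves agree, concentrate on stocks and growth conditions. If they scatter as much as weeks do, work on root sampling and pipetting. Should precision still fall short, spread the same plates over more independent days. Root chitinases can also cleave long oligomers mid-assay, so EC50s may drift with tissue amount per volume. Whether that matters in Brachypodium is uncertain, but you could try one wild-type plate with and without the inhibitor acetazolamide (1 mM, 30 minutes before and during exposure), with solvent and flg22 controls.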